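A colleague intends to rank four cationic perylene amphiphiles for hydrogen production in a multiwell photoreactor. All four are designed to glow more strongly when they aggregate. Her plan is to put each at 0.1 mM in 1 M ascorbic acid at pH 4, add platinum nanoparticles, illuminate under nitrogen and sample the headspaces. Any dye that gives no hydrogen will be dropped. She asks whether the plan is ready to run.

Run every dye both with and without 25 mM sodium iodide, and drop none until it has been tested as aggregates in the reaction mixture.

The plan relies on the concentrated donor to assemble the dyes. Yet a cationic distyrylanthracene iodide stays dissolved at these same concentrations and gives no detectable hydrogen with platinum. Added iodide turns it into bright aggregates that do make hydrogen. Whether the perylenes will benefit is unknown, but an empty headspace alone cannot distinguish a poor catalyst from one that never assembled.

I would revise the procedure as follows.

1. Prepare two wells per dye, each with final concentrations of 0.1 mM dye, 1 M ascorbic acid at pH 4 and about 8 µM platinum as 3 nm particles.
2. Give one well 25 µL of 1 M NaI per mL of final mixture, and mix quickly. Give the other the same volume of water.
3. Compare their glow under ultraviolet light and their scattering. Stronger emission together with more scattering points to assembly.
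4. Purge with nitrogen, stir under white light at 100 mW/cm² and measure hydrogen at matching times.
5. Keep the salt wherever it improves output, and omit it elsewhere. If omitting it leaves a dye dim and clear, try hexafluorophosphate, concentrated NaCl or more dye. These are candidates to test, with no guarantee of hydrogen.

Use unheated preparations for this first pass. Taking the distyrylanthracene to 95 °C and cooling it overnight costs about nine tenths of its output. Some other assemblies are said to perform better as extended crystals, so compare heated and unheated preparations before settling that question for the perylenes.

I would approve the screen with eight wells in place of four, ranking each dye by its better result and holding back any that has yet to aggregate for another round.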